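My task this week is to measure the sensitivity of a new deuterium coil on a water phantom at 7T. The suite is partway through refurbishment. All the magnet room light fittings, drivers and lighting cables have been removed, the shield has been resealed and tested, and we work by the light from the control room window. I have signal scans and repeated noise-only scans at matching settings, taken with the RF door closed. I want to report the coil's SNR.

Do I need another noise reference first? I would if the room had lighting that was merely switched off, since live drivers can interfere at 46 MHz whether the lamps glow or not. Exposing that takes a breaker-off recording. Here the lighting hardware is gone, so there is nothing to isolate, and my existing scans will do. I'll inspect the noise spectra as usual, divide the phantom peak height by the standard deviation of identically processed noise, and report that SNR with the acquisition settings and the room's condition.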